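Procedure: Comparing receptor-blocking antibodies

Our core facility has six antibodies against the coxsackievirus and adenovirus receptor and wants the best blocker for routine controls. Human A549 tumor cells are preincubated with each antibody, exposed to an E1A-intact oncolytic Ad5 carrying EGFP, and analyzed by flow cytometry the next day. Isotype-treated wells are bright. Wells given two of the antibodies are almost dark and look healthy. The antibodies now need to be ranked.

Most people would begin by ranking the antibodies by loss of EGFP, and that is correct here. Darkness misleads in mouse tumor lines where infection can halt after early expression, making E1A necessary to establish entry. A549 cells are human and permissive, and the isotype wells show that infection produces fluorescence in these same cells. No additional E1A screen is needed.

1. Use a virus dose below saturation, because excess virus can hide partial blocking.
2. Read all wells together at about 24 hours to limit the contribution of secondary infection.
3. Gate on live single cells and set the EGFP threshold with uninfected cells, so that debris and autofluorescence are excluded.
4. Calculate percent inhibition as 100 × [1 − (antibody − uninfected) / (isotype − uninfected)], using EGFP-positive fractions. The matched isotype accounts for nonspecific antibody effects.
5. Titrate each antibody in independent repeats, because a single concentration may not separate strong blockers.
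6. Select the antibody that blocks reproducibly at the lowest concentration without reducing viability.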